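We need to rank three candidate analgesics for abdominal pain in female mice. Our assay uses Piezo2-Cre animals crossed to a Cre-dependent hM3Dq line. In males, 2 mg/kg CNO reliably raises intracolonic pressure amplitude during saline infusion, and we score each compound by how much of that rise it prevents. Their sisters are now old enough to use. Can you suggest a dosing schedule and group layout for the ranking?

Do not give those sisters CNO. Your dose kills females of this cross, and neither lower doses nor intrathecal delivery has proved usable.

Instead, inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of Piezo2-Cre mice lacking the hM3Dq allele. After two months, record before and after 2 mg/kg intraperitoneal CNO, watching breathing and including males as positive controls. Verify ganglion labeling.

Rank compounds only if this pilot shows female hypersensitivity. It may not, although the evidence is thin. If only males respond, choose another female pain model, because your compounds would have no rise to prevent.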